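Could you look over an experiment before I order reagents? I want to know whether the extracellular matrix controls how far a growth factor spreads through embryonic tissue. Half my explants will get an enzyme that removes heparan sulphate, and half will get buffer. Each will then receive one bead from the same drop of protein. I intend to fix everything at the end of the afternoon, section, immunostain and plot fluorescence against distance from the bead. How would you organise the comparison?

Most people would begin by blanking out the beads and overlaying the two endpoint curves. That only isolates the tissue's contribution if the beads are still equivalent, and a shared soaking drop doesn't guarantee it. Each bead holds a limited supply, and treating its surroundings can change how quickly that goes.

This happens with Fgf8 in embryonic mouse forebrain explants. After heparanase, the bead loses about half its signal within four hours, while control beads hold steady. The treated gradient exceeds control at one hour and has almost vanished at four. That timing isn't established for other proteins or tissues, so build the check into your own experiment.

1. Prepare separate explants for your endpoint and at least two early fixations. One, two and four hours suits forebrain Fgf8. You need both early samples because the treated profile can switch from above control to below it while the beads are still alike.
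2. Process enzyme and buffer groups in parallel at every time.
3. Stain the sections together and image them at a single exposure that leaves the beads unsaturated.
4. Before blanking anything, measure a thin band at each bead's outer edge and subtract background.
5. Compare those values between groups at each time. A gap larger than the scatter between explants means the sources have become unequal.
6. Where the beads agree, mask them, plot intensity against distance and credit differences to the tissue.
7. Where treated beads have run down, report the depletion and state that source and tissue effects cannot be separated. Good early data won't repair that time point.

A faint late gradient may partly reflect tissue that retains protein poorly, so don't assign it all to the bead either. Order enough for the full time course, and base your claim about the matrix on the times with matching beads.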